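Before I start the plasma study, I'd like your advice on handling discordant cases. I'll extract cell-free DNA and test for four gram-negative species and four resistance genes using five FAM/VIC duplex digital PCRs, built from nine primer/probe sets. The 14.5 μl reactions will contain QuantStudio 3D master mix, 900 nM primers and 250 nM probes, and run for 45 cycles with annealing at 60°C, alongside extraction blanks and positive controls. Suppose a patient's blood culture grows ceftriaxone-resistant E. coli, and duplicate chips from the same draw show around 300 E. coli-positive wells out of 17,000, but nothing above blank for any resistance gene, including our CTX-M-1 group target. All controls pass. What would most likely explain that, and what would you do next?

A resistance gene could be missed simply because too little bacterial DNA reached the chip. Here, however, 300 positive wells out of 17,000 represent about 300 copies of the E. coli target. A gene present once per genome should give a similar count, and even a seven-copy species marker would imply roughly 40 copies. Plasmids are generally at least as numerous as chromosomes, so sampling or differential fragmentation would have to cause a very large loss on both chips. That is unlikely with comparably short amplicons.

Failure of the particular assay is another possibility, since a positive control cannot reveal a primer or probe mismatch in the patient's strain. Members of the CTX-M-1 group are closely related, though, making complete dropout uncommon. General inhibition fits poorly with the clear E. coli signal, and competition within a duplex is negligible when under 2% of wells are occupied.

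The step that no control examines is the choice of targets. Four resistance assays cover only some routes to ceftriaxone resistance. CTX-M-9 group enzymes, particularly CTX-M-14 and CTX-M-27, are common in E. coli and differ enough to escape a CTX-M-1 group assay. Depending on the region, they account for a substantial share of resistant isolates, so such cases should be expected.

The likeliest explanation is therefore a correct negative for the tested genes, with resistance caused by something outside the panel, most probably a CTX-M-9 group enzyme, followed by an AmpC such as CMY-2 or another ESBL. The next step is to test the cultured isolate: confirm susceptibility, check clavulanate synergy and AmpC phenotype, and run the same panel alongside broader PCR or sequencing. An off-panel gene would confirm a coverage gap, whereas a panel-positive isolate would point back to plasma detection. The case should be recorded as concordant for species with resistance not predicted, and treatment should follow the culture result.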